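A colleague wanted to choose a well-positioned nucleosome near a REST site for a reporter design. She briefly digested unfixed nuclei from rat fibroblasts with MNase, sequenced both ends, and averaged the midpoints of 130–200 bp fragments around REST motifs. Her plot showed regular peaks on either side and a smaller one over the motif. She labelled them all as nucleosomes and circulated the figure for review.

The middle label is premature. In a mild native digest, an occupied REST site can release fragments of roughly 122–137 bp. Her filter admits the upper part of that population, so the peak could represent the REST complex.

She should redraw the figure with two tracks. One should use 162–188 bp, capturing neighbouring nucleosomes that still carry linker DNA, and the other should use 122–137 bp. The 138–161 bp reads should stay out of the flanking track, despite including 147 bp, because the central population may trail into them.

These sizes rest on one protocol, and findings elsewhere vary. She should therefore graph fragment length against midpoint position and put her lower nucleosome limit above where the central cluster fades.

If the separation works, short fragments will peak at the motif and long ones will form arrays around a gap. That gap cannot establish that histones are absent, since the filter could hide fragile nucleosomes. Labelling the middle peak requires REST ChIP in these fibroblasts and H3 ChIP at mild and stronger digestion.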